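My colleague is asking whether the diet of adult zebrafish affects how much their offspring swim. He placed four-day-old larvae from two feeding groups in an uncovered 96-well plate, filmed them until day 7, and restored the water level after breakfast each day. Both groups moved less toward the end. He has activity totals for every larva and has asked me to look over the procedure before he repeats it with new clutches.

The repeat should be run under optical adhesive film. Restoring the level still lets salts accumulate for a day before suddenly diluting them. This might contribute to the late slowdown, though that link has not been tested. Leaving wells uncovered for oxygen is unnecessary here, since sealing causes no evident harm at these ages.

He should fill to the rims, dry them, stick the film down firmly, and leave both groups untouched. Wells with bubbles track unreliably and must be omitted, so he needs spare larvae. An open, refilled sibling plate would show whether sealing helps.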